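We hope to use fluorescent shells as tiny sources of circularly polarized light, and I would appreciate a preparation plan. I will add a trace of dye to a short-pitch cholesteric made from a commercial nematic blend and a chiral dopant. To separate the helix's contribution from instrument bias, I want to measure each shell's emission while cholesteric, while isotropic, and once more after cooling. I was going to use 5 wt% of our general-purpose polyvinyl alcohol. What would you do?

Choose polyvinyl alcohol (PVA) that is at least 98% hydrolyzed for both the cores and the surrounding water. General-purpose PVA is usually 87–89% hydrolyzed. At 5 wt%, that grade lets short-pitch shells survive heating, but they burst within seconds of cooling back into the cholesteric phase, which would cost you the third reading. This happens in 6OCB-1-ene/RM257/S5011 mixtures, and high hydrolysis keeps the version with HDDA intact. Survival in your blend is unknown, but changing grade costs you little, so make it your default.

Dissolve 98% hydrolyzed PVA of 13–23 kg/mol in hot water at 5 wt%. Measure the clearing range with the dye already added. Form the shells while cholesteric, warming to roughly 10 °C below clearing if needed, and hold them at the production temperature for about 12 hours.

Plan for few or no focal conic domains and an irregular texture after cooling. That makes the annealed state your best measure of the ordered helix. Record it first, heat slowly through clearing for the isotropic reference, then cool at 3 °C/min and report the final emission as a separate state.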